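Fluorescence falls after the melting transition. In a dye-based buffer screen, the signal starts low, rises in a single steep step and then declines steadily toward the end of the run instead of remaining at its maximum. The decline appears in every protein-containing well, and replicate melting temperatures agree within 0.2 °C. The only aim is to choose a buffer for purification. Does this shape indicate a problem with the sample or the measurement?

No, that is the normal shape of a dye-based melt. Fluorescence rises as the dye binds hydrophobic surfaces exposed by unfolding, then falls as the unfolded protein aggregates and offers fewer binding sites. The dye also binds and fluoresces less well at higher temperatures. A low starting signal, one steep transition and replicates within 0.2 °C are all signs of a good measurement, so there is no need to repeat it.

Take Tm from the peak of the first derivative on the rising part of the curve. If you prefer a Boltzmann fit, end the fitting window at about the fluorescence maximum, because including the decline biases the result. Use the same method for every well, and don't rank buffers by peak height or the steepness of the decline, since neither reliably reflects stability.

Shortlist two or three buffers with a high Tm, a low initial baseline and a single sharp transition. Differences of 2 °C or more are worth following up, while conditions within about 1 °C can be chosen on convenience. Favor a region where neighboring pH and salt conditions also do well, so that small preparation errors won't matter. Then consider the purification itself: ion exchange needs fairly low salt and a suitable pH, and standard nickel resins tolerate EDTA and strong reducing agents poorly. If Tris is a candidate, set its pH at your working temperature, since it rises by about 0.6 units between room temperature and the cold room.

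A higher Tm doesn't guarantee better solubility, so before scaling up, concentrate a little protein in each finalist, leave it overnight at 4 °C, spin it and measure what remains in solution. Go ahead with the most convenient buffer that gives good recovery.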